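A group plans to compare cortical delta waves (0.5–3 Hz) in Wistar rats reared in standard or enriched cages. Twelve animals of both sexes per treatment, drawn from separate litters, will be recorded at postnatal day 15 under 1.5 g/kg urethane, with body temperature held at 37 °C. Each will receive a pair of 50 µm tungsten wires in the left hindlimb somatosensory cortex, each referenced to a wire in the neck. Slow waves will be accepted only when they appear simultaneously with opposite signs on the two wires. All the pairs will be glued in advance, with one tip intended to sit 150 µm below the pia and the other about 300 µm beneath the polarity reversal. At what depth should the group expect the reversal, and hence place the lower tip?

We could start from the adult picture, in which the silent phase of a slow wave is negative at the surface and positive at depth, reversing a few hundred micrometres down, roughly 250–500 µm. That would suggest about 350 µm, with the lower tip at 350 + 300 = 650 µm. But can we glue every pair on that basis?

Anaesthetic dose and temperature are matched, and separate litters protect us from litter effects. The neck reference may add a common signal and shift the apparent zero crossing, but it is the same arrangement in both groups.

Age is harder to dismiss. At day 15 the layers are in place, but dendrites, synapses and slow-wave activity are still maturing. The reversal depends on where currents enter and leave the cells, so we cannot simply scale an adult depth by cortical thickness. It might lie substantially deeper, or close enough to our upper tip to leave little signal there. Enrichment might shift it too, although pups this young have had little direct exposure.

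That matters because of our acceptance rule. If both tips lie on the same side of the reversal, we will reject real waves while both wires appear to work. If that happens more in one group, a difference in geometry will look like a difference in delta activity. Success in an adult test animal would not exclude this.

So we should measure the depth before gluing. We would take two or three extra day-15 pups from each housing condition and record a depth profile under the same urethane and reference, using a laminar probe or stepping one wire past a fixed superficial one. We would then set the lower tip 300 µm below the measured reversal, checking that one spacing straddles it in both groups.

Our provisional expectation remains a reversal near 350 µm and a lower tip near 650 µm, but our confidence is too low to build the batch on it.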